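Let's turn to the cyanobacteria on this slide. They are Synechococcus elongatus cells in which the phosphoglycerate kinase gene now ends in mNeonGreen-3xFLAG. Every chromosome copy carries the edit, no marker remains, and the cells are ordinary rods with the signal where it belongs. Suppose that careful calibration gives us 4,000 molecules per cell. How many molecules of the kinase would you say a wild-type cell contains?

Proteins carrying this C-terminal tag in this organism tend to accumulate to only about half their normal level. So your best answer is about 8,000.

Many of you wanted to say 4,000, give or take, as though the tag were equally likely to push either way. But the expected change is downward, so you must move the estimate itself. Divide the count by r, tagged abundance over wild-type abundance, and use 0.5 until you know better.

Would a better microscope help? No, because the protein really is scarcer. Would a good correlation with published abundances settle it? Halve every value, and the correlation stays exactly the same. A central role in metabolism is no protection either.

Now, this factor has limited support, and some proteins may be unaffected. For a firm answer, grow both strains together, about four cultures apiece, and measure their shared native peptides by mass spectrometry, scaling to the bulk proteome. And don't carry that one-half over to other species, other tags, Sec-exported proteins or visibly misbehaving fusions.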